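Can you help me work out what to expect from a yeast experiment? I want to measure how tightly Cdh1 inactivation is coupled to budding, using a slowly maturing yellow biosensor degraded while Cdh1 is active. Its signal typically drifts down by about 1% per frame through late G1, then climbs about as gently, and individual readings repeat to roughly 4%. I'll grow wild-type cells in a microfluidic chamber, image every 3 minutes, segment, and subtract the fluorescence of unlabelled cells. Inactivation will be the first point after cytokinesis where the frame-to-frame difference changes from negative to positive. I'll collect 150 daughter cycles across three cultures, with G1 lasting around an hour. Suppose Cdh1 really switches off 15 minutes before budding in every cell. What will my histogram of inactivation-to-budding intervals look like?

The comparison that matters is drift against noise. Subtracting two readings, each with 4% independent noise, gives about 5.7% noise on a change of only 1%. Even during the decline, roughly 43% of differences will be positive, and about one frame in three will be a local minimum. Your rule will therefore usually fire within two to four frames of cytokinesis. The real switch comes around frame 15, and almost no trace will get that far without a false trigger. Subtracting unlabelled-cell fluorescence won't remove this noise.

Slow maturation pushes the other way, delaying the true upturn after Cdh1 switches off. It hardly affects this histogram, because the rule has already fired, but it will matter once you fix the detection.

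Expect a broad hump at roughly 50 minutes before budding, with almost nothing at 15. It will essentially be your G1-length distribution shifted down by 5 to 10 minutes, making perfect coupling look loose. Plotting interval against G1 length should reveal this as a slope near one.

Instead, fit a falling-then-rising curve to each whole trace, extending past budding and allowing for measured maturation. Run simulated traces with a fixed 15-minute interval and 4% noise through that fit to learn how much spread the method alone produces, probably several minutes or more.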